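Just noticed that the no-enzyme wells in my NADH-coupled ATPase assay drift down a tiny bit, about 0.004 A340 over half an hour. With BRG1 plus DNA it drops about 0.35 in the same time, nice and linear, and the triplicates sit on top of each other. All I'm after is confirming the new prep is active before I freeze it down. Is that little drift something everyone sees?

Yes, that drift is normal. NADH breaks down slowly in solution, and plate readers wander a little over half an hour. Your background is only about 1% of the BRG1 signal, so subtract it and carry on. A linear drop of 0.35 with tight triplicates is what an active prep looks like, and I'd go ahead and freeze it.

Snap freeze single-use aliquots in liquid nitrogen, in your usual storage buffer with 10 to 20% glycerol, and keep them at −80 °C. Note the corrected slope, about 0.0115 A340 per minute, along with the enzyme and DNA concentrations, well volume and temperature. Running the first thawed aliquot under the same conditions will then tell you how well the activity survived freezing.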